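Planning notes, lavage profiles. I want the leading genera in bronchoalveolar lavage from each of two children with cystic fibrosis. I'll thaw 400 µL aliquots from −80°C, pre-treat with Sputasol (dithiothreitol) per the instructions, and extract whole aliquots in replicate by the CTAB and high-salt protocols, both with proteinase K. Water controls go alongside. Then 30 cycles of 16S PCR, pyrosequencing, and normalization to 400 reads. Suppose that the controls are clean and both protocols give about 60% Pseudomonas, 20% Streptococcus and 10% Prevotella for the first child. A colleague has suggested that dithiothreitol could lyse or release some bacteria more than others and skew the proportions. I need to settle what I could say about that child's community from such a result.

Dithiothreitol reduces disulfide bonds in mucus, freeing trapped bacteria, and might also weaken some cells already damaged by freezing and thawing. Selective lysis would matter if the treated sample were spun and the supernatant discarded, because DNA from fragile cells would go with it. Here whole aliquots are extracted, so DNA released early stays in the preparation. Dithiothreitol does not appreciably destroy DNA during a short treatment, does not disable proteinase K, and is removed during purification. Erasing the lead of Pseudomonas over Streptococcus would take a threefold differential in recovery, which this step is unlikely to produce. Loosening the mucus should, if anything, make sampling more even.

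Incomplete lysis is a more credible bias. Detergent and proteinase K open Gram-negative cells more readily than thick-walled Gram-positive ones, and both protocols could share that preference. Streptococcus may therefore be somewhat understated, and Staphylococcus, which is particularly tough, could be underrepresented. This limits claims about exact proportions and absent organisms, but would not create the strong signals from the three genera found.

Reagents, including Sputasol, can also contribute bacterial DNA, and Pseudomonas is a familiar contaminant. Provided the water controls receive the same additions, their cleanliness makes this a poor explanation for 60% of the reads.

The result would support describing this child's lavage profile as dominated by Pseudomonas, with substantial Streptococcus and Prevotella, reproducibly across two extraction protocols. At 400 reads, sampling alone gives rough 95% margins of five, four and three percentage points respectively, enough to separate the three. The figures should be reported as approximate shares of recovered 16S sequences, which do not measure live cell counts or exclude rare genera. The dithiothreitol treatment can stay as planned.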